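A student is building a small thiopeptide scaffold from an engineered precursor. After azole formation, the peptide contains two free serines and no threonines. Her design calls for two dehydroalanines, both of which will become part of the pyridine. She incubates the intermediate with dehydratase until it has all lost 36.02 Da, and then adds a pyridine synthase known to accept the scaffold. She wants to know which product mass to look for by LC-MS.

Question 1. What follows from having just two free serines, both required by the design?

Complete dehydration and correct dehydration are the same thing here. Withholding the macrocyclase causes trouble when a serine or threonine is meant to survive, as in wild-type lactazole, where a normally spared serine reacts and the product comes out 18 Da light. Her peptide has no such residue.

Question 2. Could ring closure have overtaken a slow dehydration and left a heavy product?

It could not. That can occur when dehydratase and macrocyclase are added together to an azole-containing intermediate. Her loss of 36.02 Da equals two waters at 18.011 Da each, so both sites had already reacted. She can keep her staged procedure.

Question 3. Which mass should she seek?

She should seek the designed mass. The neutral macrocycle equals the dehydrated precursor minus the leader amide minus 18.011 Da. For the doubly charged ion, she halves that value and adds 1.007. She then processes the run as usual, checking leader release and confirming the product by MS/MS.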